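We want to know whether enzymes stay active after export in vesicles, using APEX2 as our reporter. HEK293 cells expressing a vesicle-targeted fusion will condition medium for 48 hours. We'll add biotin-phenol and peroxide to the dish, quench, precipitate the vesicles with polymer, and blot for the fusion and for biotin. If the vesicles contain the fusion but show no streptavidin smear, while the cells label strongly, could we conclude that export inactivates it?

Your comparison changes the enzyme's surroundings as well as its location. One pool sits in a compact layer of cells, while the other is scattered through the liquid above. A reaction that succeeds in concentrated material can go undetected in sparse material, probably because of dilution, although the surroundings may also consume what it needs.

Your vesicles are the sparse material, so this assay will understate their activity. You could report that export inactivates an enzyme that is perfectly capable of working.

Labelling on the dish can leave fusion-bearing vesicles blank, and concentrating them afterwards doesn't recover the signal. Take the medium off first. Clear it at 300 × g for 10 minutes and 2,000 × g for 20, concentrate it about tenfold by ultrafiltration, and then precipitate. Give the intact pellet 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench, wash and lyse. Label the cells separately, and judge vesicle activity by whether the smear exceeds that of a pellet given no peroxide.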